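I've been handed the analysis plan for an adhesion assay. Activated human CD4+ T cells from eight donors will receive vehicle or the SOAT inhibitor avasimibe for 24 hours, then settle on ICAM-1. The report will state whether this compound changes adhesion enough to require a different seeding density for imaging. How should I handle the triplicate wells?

One inhibitor and a membrane-dependent readout make me pause, because a drug's side activities can masquerade as its target's function. In these cells avasimibe also suppresses glucosylceramide synthase, shifting ceramide up and hexosylceramide down.

But that misleads only when someone assigns the outcome to an enzyme. Our report concerns how many cells stick after this compound, and the seeding adjustment is identical whichever pathway is responsible. Drug against vehicle answers that directly.

I'll keep the two groups, average the triplicates, and treat donors as eight pairs. I'll report avasimibe's effect on the adherent fraction with a confidence interval, and set the density from that.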